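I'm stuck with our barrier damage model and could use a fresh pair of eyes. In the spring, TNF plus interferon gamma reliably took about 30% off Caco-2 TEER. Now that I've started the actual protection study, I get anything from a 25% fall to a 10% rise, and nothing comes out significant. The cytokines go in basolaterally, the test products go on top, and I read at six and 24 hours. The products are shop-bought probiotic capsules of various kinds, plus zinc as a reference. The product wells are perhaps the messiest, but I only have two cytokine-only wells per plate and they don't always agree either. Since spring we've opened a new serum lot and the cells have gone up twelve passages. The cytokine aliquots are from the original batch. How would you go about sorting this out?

My best bet is that the cytokine response has weakened and two control wells can't separate it from noise. I'd pause the products and work through these in order.

1. Serum or passage has changed the cells' sensitivity. Compare current and spring-passage cells in new and old serum (or another lot), with four treated and four untreated inserts each, differentiated for 21 days. Keep whichever combination restores the drop.
2. The challenge is marginal, since damage often takes 48 to 72 hours. On spare monolayers now, prime with 10 ng/mL interferon gamma for 24 hours, add 10 or 50 ng/mL TNF, and read daily for three days. Run fresh cytokines alongside, because aliquots age.
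3. Cooling is inflating some readings. Use a warming plate and normalise each insert to its baseline, then to untreated controls.
4. The capsules add scatter through excipients, variable viability and acidification. Wash the organisms, dose by viable count, check apical pH, and include product-only wells. If any contain live yeast, such as Saccharomyces boulardii, judge those by tracer flux, since yeast can raise the six-hour TEER without tightening the junctions.

Restart once you get a 25 to 30% fall in three independent runs. Test fewer products per plate with four to six cytokine-only wells, since every comparison depends on them. If the drop stays small, reduce serum to 1% in all groups during the challenge and add 4 kDa FITC-dextran flux as a second readout.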